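# Marking one cell in packed tissue with an unmodified confocal

When you photoconvert one cell in densely labeled tissue, the usual 405 nm light can also mark cells at other depths, whose processes you might then attribute to your target. In larval zebrafish spinal cord expressing Dendra2, simultaneous blue and red light, called primed conversion, can mark one neuron with negligible signal in its neighbors. It works on an Olympus FV1200 confocal without a beam-separating filter.

With a 60x silicone objective of numerical aperture (NA) 1.30, the converted zone 20 µm deep in Dendra2 gel has an axial width at half maximum of about 4 µm, roughly a third of that with 405 nm light. Expect about 8 µm at 50 µm depth, and some conversion outside these widths.

Blue light primes the protein, and red light converts it. One possible explanation for the confinement is that needing both beams concentrates conversion at their shared focus. Alternatively, 405 nm exposure may convert more protein and saturate the focus, though that is unlikely to explain the whole gap.

Use that objective, and mount the target near the coverslip. Lenses of NA 1.05–1.25 give zones roughly two to three times as wide, but they also differ in magnification, design and delivered power, so copy the working setup before varying it. Illuminate simultaneously with 473 nm at 2–4 µW and 635 nm at 1–2 mW, measured at the sample. Scan a circle 4–5 µm across on the target cell, at 2 µs per pixel, for several seconds to a minute.

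To check the benefit, convert several cells in a spare specimen with each method, at your working depth and to equal, unsaturated red brightness. Compare side views for red neighbors.

Don't assume that the gel widths carry over to tissue, and check first with other microscopes, lenses, laser lines or proteins, and in deeper or scattering samples. Near-infrared converting light at NA 1.10 confines poorly without a filter. Wavelength and NA are possible reasons for the difference, not established ones, and running both wavelengths side by side on each lens will settle it.

Conversion at 405 nm is still right when no expressing cell lies above or below the target, or when you want to mark a region through its depth. Otherwise, let the side views decide. If both methods leave neighbors clean, keep 405 nm. If both spread, try a shallower target, and the 60x lens if you used another, before considering a filter. If only blue and red light leaves neighbors clean, use primed conversion.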